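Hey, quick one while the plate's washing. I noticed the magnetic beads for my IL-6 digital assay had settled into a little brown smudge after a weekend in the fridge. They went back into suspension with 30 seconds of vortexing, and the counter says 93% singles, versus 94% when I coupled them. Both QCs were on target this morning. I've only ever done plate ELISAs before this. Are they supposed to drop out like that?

Yes, that's completely normal. The beads contain iron oxide and are denser than the buffer, so they settle into a brown smudge whenever they stand. Your 93% singles is effectively the same as 94%, and with both QCs on target you can carry on.

The main change from plate ELISAs is that your capture surface sinks, so a few habits help:

1. Resuspend the beads just before pipetting, and remix every few minutes while dispensing so that each well gets the same number.
2. Store the tube upright at 2 to 8 °C, away from the back of the fridge, since drying or freezing can clump them permanently.
3. Add buffer promptly after magnetic washes so that the pellet stays wet.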